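How can suppressed cells come to outperform their controls? In mixed blood cultures, low oxygen reduces interferon production by natural killer cells at day three. By day seven the difference reverses, probably because the controls divide and lose output. Any culture keeps changing after treatment begins, so the harvest time helps to decide what is seen.

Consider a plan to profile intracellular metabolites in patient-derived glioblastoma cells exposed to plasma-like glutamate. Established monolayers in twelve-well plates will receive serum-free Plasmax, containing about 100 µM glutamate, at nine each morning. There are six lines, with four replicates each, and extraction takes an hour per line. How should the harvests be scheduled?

The plan treats a condition set once as though it lasted all day. Whatever cells consume can dwindle, and its effects may fade with it. The morning feed matches the start of the blood culture, and the last extraction matches day seven, although what shifts here is the medium itself. If the lines are harvested in turn, the first could have ample glutamate and the last almost none. Harvest order would then pass for a difference between tumours.

Daily feeding can give these cells a glutamate pulse of only about 3 hours, followed by 21 hours near zero. Day-old medium then reveals how much was provided, but not how quickly it went. Since findings vary among laboratories, first measure medium glutamate at 0, 0.5, 1, 2, 3, 6 and 24 hours, at your working density and volume. Then stagger the feeds so that every well is extracted after the same short delay, provisionally 30 minutes, and save its medium to confirm the exposure.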